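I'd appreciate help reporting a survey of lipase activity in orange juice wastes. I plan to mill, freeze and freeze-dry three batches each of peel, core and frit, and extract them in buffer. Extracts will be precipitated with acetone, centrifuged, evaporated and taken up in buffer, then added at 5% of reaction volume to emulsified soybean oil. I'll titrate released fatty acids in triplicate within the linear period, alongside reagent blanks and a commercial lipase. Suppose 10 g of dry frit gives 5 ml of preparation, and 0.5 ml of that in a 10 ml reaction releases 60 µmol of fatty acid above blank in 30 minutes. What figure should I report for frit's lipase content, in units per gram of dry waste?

Taking one unit as 1 µmol of fatty acid per minute, your aliquot contains 60/30 = 2 U. The whole 5 ml therefore holds 20 U, obtained from 10 g of frit. The 5% addition needs no further correction.

Calling that the frit's content assumes that all its lipase reached the final tube in active form. Buffer leaves behind enzyme bound to cell debris, while acetone precipitation and drying can denature protein or leave a pectin-rich pellet that redissolves poorly. Recovery would need to be nearly complete for this not to matter, yet losing roughly half would be unsurprising and would mean a true content twice your result. Peel, core and frit differ in oil and pectin, so their losses need not match. Neither reagent blanks nor commercial lipase added at the assay stage measures these losses.

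Report 2.0 U per gram of dry frit as activity recovered in the acetone-precipitated preparation, stating substrate, pH and temperature. It probably underestimates the content, which these data cannot establish. To estimate that, or rank wastes with similar yields, also assay the crude extract and extracted residue of each against heat-inactivated blanks. Include oil-free controls there, because citrus pectin methylesterase also releases titratable acid.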